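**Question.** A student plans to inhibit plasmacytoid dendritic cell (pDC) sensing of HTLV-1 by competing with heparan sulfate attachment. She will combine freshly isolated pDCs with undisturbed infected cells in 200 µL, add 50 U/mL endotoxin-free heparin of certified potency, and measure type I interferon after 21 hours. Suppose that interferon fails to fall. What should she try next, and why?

**Model answer.** A spoiled or contaminated reagent is the natural suspect, but the stock's potency and freedom from endotoxin are given. The weak assumption is that competition in solution carries over to particles fixed within a cell's outer matrix.

Competition requires access, which a matrix probably restricts. Moreover, a molecule able to bind at many places need not cover either partner. It can span the gap between them, and so strengthen their association.

In her wells, virions sit in viral biofilm, and heparin's long, charged chains probably connect this to the pDC. She could waste donors chasing an inhibitory dose, or wrongly decide that sensing needs no attachment.

She should revise her prediction and change her inhibitor. Added to intact infected cells at this concentration, heparin increases pDC contacts and interferon without a detectable effect on transmission, although the evidence is narrow. The envelope's receptor-binding domain reduces binding, interferon and transmission in co-culture, and should be her inhibition control.

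To understand the heparin wells, she should count conjugates by imaging flow cytometry at 4–5 hours, holding the cell ratio constant, and test a soluble TLR7 agonist with and without heparin. Extra conjugates and interferon alongside an unaltered agonist response would favour adhesion. She should then stimulate pDCs with biofilm isolated without heparin, adding heparin only afterward, since exposure during extraction may loosen the matrix. An increase there would show that cell pairing is not the whole explanation. Transmission needs its own measurement in reporter T cells.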